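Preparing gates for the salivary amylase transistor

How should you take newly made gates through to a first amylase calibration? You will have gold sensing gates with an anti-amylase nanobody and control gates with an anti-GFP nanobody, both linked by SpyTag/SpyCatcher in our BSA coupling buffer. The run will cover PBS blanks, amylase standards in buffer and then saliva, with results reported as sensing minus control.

1. Rinse with coupling buffer, then 1× PBS, to clear uncoupled nanobody.
2. **Condition every gate in 10 nM lysozyme in 1× PBS at 4 °C overnight.** BSA alone leaves the controls liable to rise in potential after protein exposure and washing, and subtracting that rise can pass for amylase binding. Conditioning holds it down in buffer without abolishing the target response.
3. Wash with 1× PBS, give a 15-minute blank incubation in it, wash, and read in 0.001× PBS. This sets the baseline.
4. Incubate samples at physiological ionic strength and room temperature for 15 minutes, mixing every 5 minutes. Wash and read in 0.001× PBS so that conditions match the baseline.
5. Include a nontarget protein on both gate types, since plain PBS cannot reveal a shift that protein triggers.
6. View each gate's response before subtracting, because conditioned controls still occasionally respond in clinical samples.
7. Set the detection threshold three standard deviations beyond the average control response to allow for control scatter, and quantify the samples that pass it.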